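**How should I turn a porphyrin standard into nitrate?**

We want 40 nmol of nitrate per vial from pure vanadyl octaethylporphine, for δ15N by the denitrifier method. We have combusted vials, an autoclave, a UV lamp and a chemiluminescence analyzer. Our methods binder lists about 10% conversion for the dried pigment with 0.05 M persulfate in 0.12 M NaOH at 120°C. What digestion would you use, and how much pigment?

**Best answer**

Your only guide to the yield is a number obtained with one particular mixture. Such numbers easily get remembered as facts about the compound, when they may describe a limit of the reagent, especially one that uses up one of its own ingredients as it works.

Decomposing 0.05 M persulfate consumes about 0.1 M hydroxide, so the binder's mixture has almost none to spare. If you read its 10% as the best that an aqueous oxidant can do with a greasy film, you will either add a pretreatment you don't need or load ten times too much pigment into a better reagent.

With 0.5 M NaOH, persulfate converts nearly all the nitrogen in this dried standard without UV. The extra base is probably responsible, though the mechanism is unproven.

Dissolve 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH per 100 mL. Each molecule carries four nitrogens, so dispense 10 nmol of pigment per vial and dry it completely. Add about 1 mL of reagent, cap tightly, and start with 55 minutes at 120°C, with blanks alongside. Subtract the blank from your measured nitrate and divide by 40 nmol to get the yield. If that is low, check the alkalinity first.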